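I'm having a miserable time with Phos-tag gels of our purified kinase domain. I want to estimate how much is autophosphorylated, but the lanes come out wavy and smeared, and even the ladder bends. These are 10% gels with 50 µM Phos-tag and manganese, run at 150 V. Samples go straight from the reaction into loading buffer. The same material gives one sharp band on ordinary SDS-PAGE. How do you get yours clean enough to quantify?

My best bet is that your reaction buffer and ladder are distorting the gel. Phos-tag is very sensitive to EDTA, salt, phosphate and ATP, and prestained markers often bend both their own lane and their neighbours.

Clean up the samples first. Precipitate with 10 to 20% TCA on ice, wash twice with cold acetone, dry briefly and dissolve in EDTA-free loading buffer. A spin desalting column also works if the pellet won't redissolve. Add 1 mM MnCl2 to the samples, leave out the ladder, and load equal volumes, with the same loading buffer in every empty well. Around 0.5 to 1 µg per lane is a good start for Coomassie.

Heat is the next suspect, so run at about 80 to 100 V with the tank kept cool. Cast the gel that day, using fresh MnCl2 at 100 µM for your 50 µM Phos-tag, because manganese oxidizes at alkaline pH.

One gel should sort this out. Run untreated, cleaned, and lambda phosphatase-treated then cleaned samples, with spacer lanes between them. If cleanup straightens the lanes, it was the buffer. If a straight but smeared lane collapses to one band with phosphatase, you have multiple phosphorylation states, which ordinary SDS-PAGE can easily hide. Try 25 µM Phos-tag or an 8% gel to resolve those. If even the dephosphorylated sample smears, switch to zinc Phos-tag in a neutral Bis-Tris gel with MOPS running buffer, which is often sharper.

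Quantify from Coomassie or a fluorescent stain in its linear range, since phosphorylated forms transfer unevenly on blots. Divide the summed shifted signal by the total in the lane, using the phosphatase control to locate the unphosphorylated band. Include a no-ATP sample too, because kinases often come out of E. coli already phosphorylated.

If the bands still won't resolve, intact mass spectrometry is well suited to a purified domain. The 80 Da steps give you the number of phosphates and their approximate proportions.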